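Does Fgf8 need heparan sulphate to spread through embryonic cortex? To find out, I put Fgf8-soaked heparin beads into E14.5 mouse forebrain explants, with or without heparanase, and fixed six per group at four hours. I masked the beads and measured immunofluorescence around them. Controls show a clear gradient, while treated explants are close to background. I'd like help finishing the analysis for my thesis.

Unmask the beads and measure a thin band just inside each outer edge, using the same unsaturated exposure throughout. After heparan sulphate removal, a bead can lose roughly half its Fgf8 signal by four hours. The surrounding gradient can exceed control early and then almost disappear, so your images need not mean that Fgf8 failed to spread.

Repeat with parallel fixations at one, two and four hours. Profile the tissue in 10 µm rings over 200 µm, subtract blank-bead values from bead and tissue readings, and express intensities relative to the one-hour controls' mean first ring. Calculate areas and fit log intensity against log distance, checking residuals against an exponential alternative.

Compare the beads by two-way ANOVA with confidence intervals, then answer your question using times when they match. Avoid dividing by endpoint bead signal, which misses earlier supply. The evidence on timing is limited, so confirm the window yourself. If the beads are depleted and you cannot repeat, write that source and tissue contributions cannot be separated.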